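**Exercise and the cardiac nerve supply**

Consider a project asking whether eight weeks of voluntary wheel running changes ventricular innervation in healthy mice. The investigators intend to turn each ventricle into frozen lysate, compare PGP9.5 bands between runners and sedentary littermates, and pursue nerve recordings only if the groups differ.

An unchanged band could wrongly end this project, and a stronger one could wrongly extend it. Even healthy mouse myocardium owes about three quarters of its PGP9.5 (UCHL1) to cardiomyocytes, so the blot should be reported as total UCHL1. Save tissue before lysis, and co-stain both groups for PGP9.5 and troponin T, using equal exposures and an isotype control. A sensible first attempt at measuring sympathetic supply is tyrosine hydroxylase-positive fiber area outside myocytes, divided by myocardial area in matched regions. Let those fibers decide whether the recordings go ahead.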